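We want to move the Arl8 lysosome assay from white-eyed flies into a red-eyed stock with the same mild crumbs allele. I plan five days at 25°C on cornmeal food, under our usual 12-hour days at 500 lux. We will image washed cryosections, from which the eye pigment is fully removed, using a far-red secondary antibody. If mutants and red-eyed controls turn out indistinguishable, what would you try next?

Most people would blame pigment fluorescence, but your sections will have none left. I would look at how much of the triggering stimulus reaches the living cells. A fault that emerges only with activity can stay hidden when the trigger is weak, and more easily still behind a filter.

The crumbs change is triggered by light, probably by way of rhodopsin breakdown. You would be starting with modest lamps and adding screening pigment, so I'd suspect underexposure before concluding that this stock lacks the defect.

Even white-eyed flies are assayed with 12-hour days at 2,100–2,500 lux and dark nights, which spares their retinas for ten days. The right level for red eyes is unknown, so calibrate it. Start with five days on that cycle, with white-eyed mutants and controls alongside to show that the assay works, then try brighter days or more of them for the pigmented pair. Preserve the nights, since continuous bright light erases the difference in white eyes. Look for a setting at which red-eyed controls show rows of Arl8 compartments, and shorten or dim the exposure if phalloidin reveals deteriorating mutant rhabdomeres.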